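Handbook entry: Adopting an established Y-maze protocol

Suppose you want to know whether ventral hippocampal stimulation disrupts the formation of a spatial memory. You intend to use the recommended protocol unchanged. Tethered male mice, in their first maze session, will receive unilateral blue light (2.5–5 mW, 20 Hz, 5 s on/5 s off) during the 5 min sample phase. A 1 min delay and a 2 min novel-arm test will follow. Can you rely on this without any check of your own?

You can adopt it, because controls on this protocol prefer the novel arm enough to reveal a deficit. One check still belongs in your analysis.

1. Keep both the light timing and the first-session design. In a repeat session with that light through the delay and test, even opsin-free mice score at chance, leaving no deficit to detect. The light is probably responsible, with retesting less likely.
2. Run concurrent opsin-free controls with identical light, and test their novel-arm share of goal-arm time against 50%. This confirms that your mice have a preference to lose. If all groups sit at chance, report a failed assay.
3. Pilot any later move to delay-and-test light, since your sample-phase baseline could overestimate power. Compare tethered, opsin-free mice with the laser on and off, giving both the planned maze history. Move only if the light-on group clearly exceeds 50%, and calculate power from its margin.
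4. For the present study, confirm control preference, compare opsin mice with controls as usual, and report the result as a test of encoding.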